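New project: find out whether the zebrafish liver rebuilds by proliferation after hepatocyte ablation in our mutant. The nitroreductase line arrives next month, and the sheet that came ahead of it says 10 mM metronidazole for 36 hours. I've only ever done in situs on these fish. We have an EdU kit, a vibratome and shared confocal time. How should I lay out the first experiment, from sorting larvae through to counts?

Start with a pilot in nitroreductase carriers to confirm ablation and timing while you cross the line into your mutant, which will take two generations for homozygotes.

- Sort at 3 dpf for similar liver fluorescence, allowing about 10 larvae per group per time point.
- Treat from 3.5 to 5 dpf with fresh 10 mM metronidazole in 0.2% DMSO, protected from light. Include vehicle-treated carriers and drug-treated noncarriers.
- Wash three times, confirm that livers are shrunken and dim, and start feeding.
- Collect at 0, 24 and 48 hours after washout, each after two hours in 500 µM EdU.
- Fix overnight in 4% PFA at 4°C, embed in 4% low-melt agarose and cut at 100 µm.
- Permeabilize in 0.5% Triton, click, then stain for Bhmt (hepatocytes), 2F11 (biliary cells) and DAPI. The click reaction can quench fluorescent proteins, so detect your reporter by antibody.
- Count blind on three sections per fish, recording liver area and the EdU-positive fraction of each cell type. Each fish is one replicate.

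The biliary marker matters because, after severe ablation, new hepatocytes come largely from biliary cells. If ablation is patchy, refresh the drug halfway through.

Then compare mutants with siblings across three clutches at the best time point, genotyping from tails. Include unablated mutants, so that a growth defect isn't mistaken for failed regeneration.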